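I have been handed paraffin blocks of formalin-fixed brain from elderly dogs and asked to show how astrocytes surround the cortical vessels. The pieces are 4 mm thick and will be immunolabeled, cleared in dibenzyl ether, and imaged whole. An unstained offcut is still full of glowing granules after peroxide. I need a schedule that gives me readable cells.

Those granules are probably lipofuscin, so I want copper, and it must precede the antibodies. Used afterward, as on slides, it would dim my astrocytes too. After bleaching and rinsing, I will give three dark hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, then two hour-long PBS washes and one overnight. Suppression lasts through weeks of staining and clearing. The evidence is qualitative, comes from human tissue, and varies between labs, so I will first compare labeling and background in treated and untreated offcuts at identical settings.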